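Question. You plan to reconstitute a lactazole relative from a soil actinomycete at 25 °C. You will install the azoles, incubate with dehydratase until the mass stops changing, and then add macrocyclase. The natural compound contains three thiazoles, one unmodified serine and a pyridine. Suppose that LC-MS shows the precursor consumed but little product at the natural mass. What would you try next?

Model answer. One step is run to exhaustion while its product waits. Prolonged treatment can reduce useful yield, because slow, unwanted changes have time to accumulate. Overnight lysis of dried blood spots in hot guanidine, for example, recovers more human DNA yet can lose scarce malaria DNA, for unknown reasons.

Here the serine that should survive may be dehydrated. The ring would then be too light, and working enzymes would seem faulty.

In lactazole itself, preinstalled azoles do not prevent this. Without macrocyclase, all five free serines react, and later closure gives mainly Dha4-lactazole, 18 Da light. Adding dehydratase and macrocyclase together after the azoles instead gives a product 18 Da heavy. Only starting everything together gives clean native product.

For the relative this remains a suspicion. I would extract chromatograms one water either side of the natural mass, compare all three schedules, and locate any extra or missing dehydration by MS/MS.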